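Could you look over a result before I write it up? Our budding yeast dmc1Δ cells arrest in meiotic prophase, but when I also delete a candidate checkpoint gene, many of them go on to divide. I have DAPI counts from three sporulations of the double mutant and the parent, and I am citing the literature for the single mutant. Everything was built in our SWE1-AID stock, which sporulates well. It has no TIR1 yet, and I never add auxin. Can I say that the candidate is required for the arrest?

Not yet, because your double mutant carries a third change. Swe1 helps restrain division, and a degron can reduce a protein as much as tenfold without auxin or TIR1. The parent might sporulate happily on that amount while dmc1Δ cells slip their arrest, so a shared stock gives no protection. Many tags are harmless, but yours needs testing.

1. Blot uninduced tagged and untagged cells at matched meiotic stages. Use an antibody to Swe1 itself, since anti-tag cannot see the reference.
2. Most importantly, count divisions in tagged dmc1Δ and in an untagged double mutant. Then complete the wild type, both singles and the double in each background.
3. Within each background, subtract the dividing fraction of dmc1Δ from that of the double, taking uncertainty from independent cultures.

If the bypass survives without the tag, credit your candidate. If tagged dmc1Δ already divides, the tag is a suppressor. If both changes are needed, report a joint effect. Should Swe1 prove low, restore its normal level and see whether the arrest returns.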